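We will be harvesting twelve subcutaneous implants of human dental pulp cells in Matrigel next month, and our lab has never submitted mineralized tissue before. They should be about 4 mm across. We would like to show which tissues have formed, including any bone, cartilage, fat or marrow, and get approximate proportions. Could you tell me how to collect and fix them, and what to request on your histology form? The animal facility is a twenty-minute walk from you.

Photograph each implant, trim it lightly and place it straight into at least 5 mL of 10% neutral buffered formalin at the animal facility. The walk is then no problem. Fix for 24 hours at room temperature, rinse, and bring them in 70% ethanol in individually labeled tubes. Keep a few halves in PBS instead for frozen Oil Red O sections, since ethanol and paraffin processing remove lipid. Include host fat prepared both ways as a control.

On the form, write "human cells in mouse, possibly mineralized," adjusting the host if needed. Request EDTA decalcification (allow one to two weeks), paraffin embedding and 5 µm sections at three to five evenly spaced levels. Ask for H&E, Masson's trichrome, Safranin O for cartilage, and slide scans for area proportions. Any microCT must precede decalcification.

Request perilipin too, and count only positively rimmed spaces as fat, since leftover Matrigel may mimic adipocytes. Marrow needs sinusoids and blood precursors to distinguish it from inflammation. Get unstained spares for a human-specific marker and DSP, since pulp cells can make dentin-like tissue.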